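Glance at chilled macrophages from a mouse's abdomen, stained for the fat transporter CD36, and you would pick the brightest as the hungriest. You would be wrong. The smaller, dimmer cells take up more fat, possibly because they keep transporter inside until warmed. Any assay that sees just one pool of a protein can misjudge the whole.

Now take a bacterial problem.

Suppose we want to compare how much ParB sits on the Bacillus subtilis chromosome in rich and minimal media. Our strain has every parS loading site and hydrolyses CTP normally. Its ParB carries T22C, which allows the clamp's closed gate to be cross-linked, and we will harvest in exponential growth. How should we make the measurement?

Cross-linking is tempting, but it too sees a single pool, and a pool that molecules leave readily can be small while they are hard at work. For surface CD36, read closed ParB. For the hidden transporter, read open ParB. The mechanisms differ, but again we would undercount, and might call both chromosomes nearly bare.

In these cells the T22C dimer is in fact barely detectable. Much of the localized ParB apparently stands open, presumably following hydrolysis. Could we block hydrolysis with E78Q? That protein closes largely without parS, so we would overcount instead.

So leave hydrolysis alone and immunoprecipitate chromatin with anti-ParB serum. Measure recovery against input by qPCR at the parS sites, their flanks and a distant locus, with a strain lacking parS as the baseline in each medium.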